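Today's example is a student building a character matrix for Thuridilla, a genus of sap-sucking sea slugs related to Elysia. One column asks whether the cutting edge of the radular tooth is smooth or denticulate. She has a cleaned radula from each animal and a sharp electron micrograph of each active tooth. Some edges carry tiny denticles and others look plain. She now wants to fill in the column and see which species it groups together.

One radula can hold both smooth and denticulate teeth, and an old descending tooth may bear denticles that the active tooth lacks. Her single images could therefore misclassify animals. She should examine every accessible, fully formed tooth in both limbs by scanning electron microscopy, recording each by position as denticulate, smooth or unscorable. Where both states occur, she enters both, and that column alone cannot separate species. The evidence for such mixtures is thin and comes from Elysia, so she should check several adults of each Thuridilla species.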